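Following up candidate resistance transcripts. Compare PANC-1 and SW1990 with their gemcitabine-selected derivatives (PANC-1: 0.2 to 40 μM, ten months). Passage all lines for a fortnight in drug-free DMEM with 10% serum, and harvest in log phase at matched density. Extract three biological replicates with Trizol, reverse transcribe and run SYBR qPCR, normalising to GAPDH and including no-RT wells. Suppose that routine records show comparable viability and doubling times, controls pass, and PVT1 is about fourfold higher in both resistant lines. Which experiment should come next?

The increase appears in two backgrounds and persists after a fortnight without drug, so it looks like a stable feature of the selected cells. Could cell-cycle distribution explain it? Even if PVT1 were expressed in only one phase, that phase would need to be four times as common in the resistant cultures. That is implausible with log-phase harvests, matched density and comparable doubling times, so synchronisation is unnecessary.

The open question is whether PVT1 contributes to resistance or merely accompanied selection. The next experiment is therefore to knock it down in both resistant lines, using two independent antisense oligonucleotides and a non-targeting control. Confirm by qPCR that PVT1 falls to about parental levels, then run 72-hour gemcitabine dose-response curves in three biological replicates, with parental lines alongside and each condition normalised to its own drug-free wells. A lower IC50 with both oligonucleotides would indicate that PVT1 helps maintain resistance.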